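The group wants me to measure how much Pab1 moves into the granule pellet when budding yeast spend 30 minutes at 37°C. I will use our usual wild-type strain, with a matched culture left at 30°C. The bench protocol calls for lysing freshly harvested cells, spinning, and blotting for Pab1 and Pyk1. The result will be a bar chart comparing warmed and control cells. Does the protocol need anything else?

Mild heat makes me pause, because native pellets can show no enrichment for a protein that has foci in fixed cells. Tpk3-GFP does this at 37°C, and that situation calls for crosslinking and live imaging. But my target is Pab1 itself, whose enrichment at 37°C is detected in native lysates. I am not using it to vouch for any other protein. Fixing the cells would add work and a possible source of artefacts without solving a problem.

I can follow the bench protocol. I will harvest, wash and lyse the two cultures in parallel, then remove debris at 2,000 × g for 10 minutes at 4°C. Next I will collect the pellet at 10,000 × g, again for 10 minutes at 4°C, and save the supernatant.

After blotting both fractions, I will confirm that Pyk1 has stayed soluble and calculate the Pab1 pellet-to-supernatant ratio for each culture. I will plot the warmed and control ratios from these unfixed samples and report the change as heat-induced Pab1 enrichment.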